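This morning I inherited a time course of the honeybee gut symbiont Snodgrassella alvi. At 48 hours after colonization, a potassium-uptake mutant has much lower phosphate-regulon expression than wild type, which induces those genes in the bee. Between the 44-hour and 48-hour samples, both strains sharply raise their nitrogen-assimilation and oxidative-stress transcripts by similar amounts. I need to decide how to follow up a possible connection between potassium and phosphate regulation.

A missing regulon can reflect general unresponsiveness when a mutant has stopped inducing genes altogether. This mutant turns on two other programs normally at the very time in question, so quiescence is unlikely and an unrelated reporter would add little. I will go straight to the phosphate pathway, confirming its targets by RT-qPCR and comparing both strains under phosphate limitation in culture. Then I will supply potassium and, separately, complement the transporter. Rescue would implicate potassium shortage, although the effect could still be indirect or depend on local gut conditions.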